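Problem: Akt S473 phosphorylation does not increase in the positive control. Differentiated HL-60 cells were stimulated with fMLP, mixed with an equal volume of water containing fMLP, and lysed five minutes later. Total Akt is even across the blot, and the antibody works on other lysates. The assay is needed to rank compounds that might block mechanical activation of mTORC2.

Likely cause: Membrane tension may never have risen. Stimulated HL-60 cells can compensate for a drop from 280 to 140 mOsm, leaving your compounds no mechanical response to block. Higher tension and loss of polarity are expected at 70 mOsm.

Remedy: Establish a working stimulus before ranking anything.

1. Prepare dilutions spanning 140 to 70 mOsm by adding one, two or three volumes of water, holding fMLP constant.
2. Inspect the cells. Surviving leading edges suggest continued buffering.
3. Pull membrane tethers by atomic force microscopy from the same cells before dilution and about five minutes after. Discard multistep breaks and tethers lasting over 15 seconds.
4. Repeat the blot at the gentlest dose that consistently raises tether force.
5. Retest promising compounds under 40% radial stretch, against cells plated on pre-stretched substrate, because heavy dilution disturbs more than tension.

Caution: Reports vary between labs, and small or brief increases at 140 mOsm remain possible. The exact threshold is unknown, so let your own force readings set the dose.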